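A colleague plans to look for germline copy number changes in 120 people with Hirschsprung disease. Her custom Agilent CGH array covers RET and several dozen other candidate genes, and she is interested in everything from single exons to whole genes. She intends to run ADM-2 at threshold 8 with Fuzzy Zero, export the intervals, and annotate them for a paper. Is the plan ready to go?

The threshold needs changing first. Compared with 6, a setting of 8 removes many false calls but also about half the true ones, particularly those spanning two to five probes. Her own loss could differ, as the estimate accepts unvalidated database matches and may reflect poor hybridizations or unreliable loci. Independently confirmed variants do get missed, however. And because the score rewards length, extended low-amplitude artifacts can still reach her table.

She should use 6 and drop Fuzzy Zero, which loses real calls too. A retained interval should contain at least two probes and have an absolute mean log2 ratio greater than 0.3. A third or more of its probes, or two if it has three, should sit above +0.5 for gains or beneath −0.8 for losses.

She and another trained reader should then examine complete profiles, since both caller and filter can overlook real variants. False calls around RET can withstand filtering and inspection alike. I would approve the revised plan with qPCR confirmation of every reportable variant.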